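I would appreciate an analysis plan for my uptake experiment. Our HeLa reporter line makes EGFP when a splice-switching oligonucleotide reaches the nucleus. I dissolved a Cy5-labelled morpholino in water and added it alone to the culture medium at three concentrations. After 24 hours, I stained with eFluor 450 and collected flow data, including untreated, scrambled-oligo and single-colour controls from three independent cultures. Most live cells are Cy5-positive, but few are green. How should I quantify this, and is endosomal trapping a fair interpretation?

Yes, trapping is a fair working explanation, and a standard analysis will do. Uptake without expression needs more suspicion after lipid nanoparticle treatment, which can generate damaged cells with low forward scatter that partly evade eFluor 450. You added the morpholino alone, so there are no lipid particles to cause that injury. You can use your viability gate as usual.

1. Calculate compensation from the single-colour controls and apply it to every file.
2. Plot events against time and remove any stretches of unstable flow.
3. Draw your normal cell gate on forward and side scatter to exclude debris. Select singlets using forward scatter area against height.
4. Keep the eFluor 450-negative cells and record their percentage at each concentration.
5. Set the Cy5 boundary using untreated cells. Set the EGFP boundary using the scrambled control, because splicing reporters can give some background fluorescence.
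6. For each sample, report the percentage of live cells that are Cy5-positive, the percentage that are EGFP-positive, and the median intensity of each signal. The medians will reveal a modest shift of the whole population that a threshold could miss.
7. Calculate the responding fraction as the number of double-positive cells divided by the number of all Cy5-positive cells, both taken from the live gate.
8. Plot uptake and response against concentration, showing each independent culture as one replicate.

Free morpholinos generally leave endosomes inefficiently, so plentiful Cy5 with little EGFP is unsurprising. Describe the result as substantial cell-associated oligonucleotide with limited functional delivery, consistent with endosomal retention. Flow cytometry does not locate the label within a cell, so a firmer claim would need imaging with an endosomal marker. A later time point would show whether EGFP is still accumulating.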